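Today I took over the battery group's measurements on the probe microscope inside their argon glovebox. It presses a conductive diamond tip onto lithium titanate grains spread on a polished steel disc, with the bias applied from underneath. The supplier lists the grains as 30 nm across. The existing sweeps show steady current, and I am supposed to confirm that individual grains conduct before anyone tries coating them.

Thirty nanometres sounds safely beyond tunnelling, but that is a catalogue diameter. I need the actual gap, h = z(tip in contact) − z(steel), which could be much smaller. Below roughly 20 nm, leakage might account for the whole signal, and dry argon does not exclude it. Reports from elsewhere conflict, with some rigs losing current by 2–6 nm, so I cannot borrow anyone's limit.

The real job, then, is calibration. I will put insulating vaterite and conducting gold on matching discs, covering the grains' height range. After vacuum-drying all three overnight, I will measure them with the same tip type and settings, fit dI/dV around zero volts, and plot it against h. Grain data become usable above the height where vaterite flattens into noise and gold keeps a steep slope.

Should the grains fall short, I will tell the group that their current cannot be separated from leakage and shows neither conduction nor insulation. Next I would try a thick, unbroken piece of titanate, since piled powder may block current at its contacts. Even success there would only suggest that single grains conduct.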